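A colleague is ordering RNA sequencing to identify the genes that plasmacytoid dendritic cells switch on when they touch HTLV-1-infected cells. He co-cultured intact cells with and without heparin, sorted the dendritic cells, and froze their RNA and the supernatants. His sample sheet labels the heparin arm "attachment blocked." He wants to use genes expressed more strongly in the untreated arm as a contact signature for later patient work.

That signature could come out reversed. Heparin probably fails to compete with virus embedded in surface matrix and may bridge cells instead, raising contacts and interferon. Relabel the arm "heparin" and assay the saved supernatants before sequencing, since evidence for this effect is limited. In fresh donor-matched cultures, measure conjugates / (conjugates + singles of both types) at 4–5 hours, and check that heparin leaves TLR7 agonist responses unchanged. Build the signature against a 0.4 µm transwell arm, which physically prevents contact. Any claim about transmission requires separate measurement.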